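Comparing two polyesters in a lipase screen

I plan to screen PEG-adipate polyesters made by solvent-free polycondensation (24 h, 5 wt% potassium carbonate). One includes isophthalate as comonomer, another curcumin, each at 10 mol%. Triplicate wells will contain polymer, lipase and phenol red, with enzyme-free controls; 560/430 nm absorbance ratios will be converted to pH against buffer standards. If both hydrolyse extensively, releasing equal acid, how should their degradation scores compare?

Acid lowers phenol red's 560/430 ratio, but curcumin also absorbs strongly near 430 nm. At 10 mol%, even 1 mg/ml polymer holds roughly 0.1 to 0.3 mM curcumin, against typically tens of micromolar indicator, so releasing only a fraction would appreciably raise the denominator. Buffer standards lack this colour, and enzyme-free controls miss whatever the lipase liberates. Matched digests without phenol red would provide a blank to subtract at both wavelengths, or you could titrate the acid using a pH electrode.

Without that correction, the curcumin polyester should read as more acidic and score as more degraded than the isophthalate polyester, despite releasing equal acid.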